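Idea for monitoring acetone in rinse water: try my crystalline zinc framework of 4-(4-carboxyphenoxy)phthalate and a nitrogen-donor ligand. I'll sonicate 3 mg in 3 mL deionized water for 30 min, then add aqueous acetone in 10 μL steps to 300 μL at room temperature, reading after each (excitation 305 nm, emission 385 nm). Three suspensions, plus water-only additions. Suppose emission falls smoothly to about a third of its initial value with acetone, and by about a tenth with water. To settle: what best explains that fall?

The obvious reading is that acetone itself suppresses the emission. Adding 300 μL to 3 mL dilutes the suspension by 9%, which accounts for the water control and leaves little room for settling or bleaching. Against that control, acetone leaves about 0.33/0.90, or 37%, of the signal. Its weak carbonyl absorption tails out to 305 nm, so a concentrated stock can compete for excitation light, while quenching of the excited ligand may also contribute.

Could I simply be destroying the framework? That would require acetone to displace the ligands from zinc or dissolve them out. It is neutral, is a poorer ligand for zinc than the water already surrounding the crystals, and supplies no appreciable acid, base or chelating group. Even neat acetone would reach only about 9% by volume, at room temperature, for the minutes a titration takes. Zinc carboxylate frameworks are routinely washed in pure acetone. Thirty minutes of sonication in water is the harsher treatment, and the controls share it. Breakdown is therefore not a credible cause of a roughly 60% loss.

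The reading holds: this is a concentration-dependent optical response to acetone from an intact framework, through competition for the excitation light, excited-state quenching or both, with a small contribution from dilution. I'll divide by the matched water readings and plot against final acetone concentration for the calibration.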